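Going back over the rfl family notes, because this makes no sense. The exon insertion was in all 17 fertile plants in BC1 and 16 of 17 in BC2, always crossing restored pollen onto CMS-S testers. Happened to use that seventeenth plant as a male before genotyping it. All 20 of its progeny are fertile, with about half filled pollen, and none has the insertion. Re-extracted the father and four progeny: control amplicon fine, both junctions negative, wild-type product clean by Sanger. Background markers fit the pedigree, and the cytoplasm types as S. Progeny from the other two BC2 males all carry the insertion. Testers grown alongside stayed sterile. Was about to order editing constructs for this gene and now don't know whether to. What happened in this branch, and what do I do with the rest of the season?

My best bet is that this branch carries a new restorer at another locus, so I'd keep the candidate and go on designing the constructs.

CMS-S restoration is gametophytic, so only restorer pollen functions. Loss of function at many loci restores pollen, and every cross selects for such mutations, so an occasional fertile noncarrier is expected even with the right gene, though the rate is uncertain. Sterile testers don't exclude this, since it takes only one mutant grain. The 20 fertile progeny with half filled pollen show that this father transmits a nuclear restorer, ruling out cytoplasmic reversion, but they represent only one event.

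I can check by typing him, his parents and the progeny with informative markers on both sides of the gene:

- An independent restorer would probably leave tester alleles on both sides, or donor markers segregating about 1:1. The branch would then not count against my candidate.
- A crossover between the insertion and the real restorer should leave the donor haplotype on only one side, transmitted to nearly all progeny. That makes the insertion a linked passenger and tells me which way to look.
- Excision or a deletion should leave donor alleles on both sides, still preferentially transmitted. Clean Sanger argues against a footprint, but I could be reading only the tester allele if a primer site is gone. I'll check with a longer amplicon spanning a parental SNP. A deletion would support the gene, while precise excision with continued restoration would count against it.

While there is pollen, the priority is to intercross this branch with insertion carriers, both in S cytoplasm. If the original allele gives lethal kernels when homozygous, normal kernels indicate a different restorer. About half defective kernels means they are allelic, which counts against the insertion unless the gene is otherwise disrupted. Selfed carriers provide the control, and without a seed phenotype I'll rely on the markers. I'll also self the branch and cross it onto testers, keeping it as a separate stock.

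I'll make enough testcrosses from carriers to screen a few hundred seedlings, and save tissue from every parent. I'll genotype males before using them and test further noncarriers for new restorers before counting them as recombinants. If the flanks show a crossover, I'll map and sequence the retained side. Otherwise, barring precise excision, I'll order the constructs, since proof still requires independent alleles that restore fertility and fail to complement any seed phenotype.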